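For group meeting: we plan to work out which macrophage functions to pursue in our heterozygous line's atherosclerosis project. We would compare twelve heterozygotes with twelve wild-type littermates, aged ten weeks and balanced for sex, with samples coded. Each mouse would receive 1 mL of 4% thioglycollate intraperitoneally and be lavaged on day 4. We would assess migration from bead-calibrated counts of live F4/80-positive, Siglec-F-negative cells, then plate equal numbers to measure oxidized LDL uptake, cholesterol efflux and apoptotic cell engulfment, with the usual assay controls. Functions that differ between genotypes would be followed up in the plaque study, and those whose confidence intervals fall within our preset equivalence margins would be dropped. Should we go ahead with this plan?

Since this screen decides what we stop studying, we should worry most about a convincing null that measures the wrong thing. Littermates, balanced sexes and coded samples cover the obvious biases. Twelve per group may miss a modest heterozygous effect, but an imprecise result should fall outside our equivalence margins and stay open. Excluding Siglec-F-positive cells deals with eosinophils in the counts, and plating equal numbers keeps yield from driving the other assays.

Elicited macrophages are not plaque macrophages, and a phenotype that needs prolonged hyperlipidemia could escape us. Still, uptake, efflux and engulfment are each measured directly in cells from both genotypes, so that seems an acceptable limit for setting priorities.

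Migration is different, because we would only be inferring it. The number of macrophages recovered on day 4 reflects monocyte supply, entry, proliferation, death, departure and how firmly cells stick to the peritoneum. Beads make the count accurate without separating those processes. A survival defect could look like poor migration, while slower entry could be hidden by catch-up or slower exit. Thioglycollate is also a strong stimulus with redundant signals, which could mask a partial defect in responding to one chemokine. We do not know that any of this happens in our line, but we risk getting equivalent counts and discarding a function that matters in plaques. An earlier lavage would help with entry, though it would need more mice, whereas our day 4 harvest should leave enough cells for a direct test of movement.

We should go ahead, adding a short transwell assay on those same cells toward a relevant chemoattractant such as CCL2, with medium-only wells and its own preset margin. That result will decide whether we pursue chemotaxis, and we will report the lavage counts as net accumulation, without using them to drop migration.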